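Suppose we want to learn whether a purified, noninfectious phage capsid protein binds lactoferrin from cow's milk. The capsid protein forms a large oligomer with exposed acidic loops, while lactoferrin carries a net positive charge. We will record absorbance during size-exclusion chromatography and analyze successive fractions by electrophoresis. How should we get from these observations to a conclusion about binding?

Start with what produces co-elution. A column continually separates free partners, so a complex must hold during passage. Dissolved ions screen the attraction between opposite charges. Separation in saline therefore cannot exclude charge-driven binding.

How low must the salt go? For adenovirus C5 hexon with human lactoferrin, 5 mM NaCl preserves the complex and 10 mM largely separates it. Our pair need not match, so we compare 5 mM with ordinary salt.

Every ion contributes, since ionic strength is half the sum of each concentration times its charge squared. At pH 7.2, 20 mM phosphate supplies over 40 mM, whereas 20 mM HEPES supplies about 7 mM. Hence we dialyze and run in that HEPES with 5 mM NaCl, provided nothing aggregates.

Low salt also lets free lactoferrin stick to resin. Its peak can thus vanish with or without binding, so we require shared fractions on gels, compared against each protein alone.

Finally, excluding a column artifact takes a resin-free measurement at low salt, which still leaves specificity and physiological relevance open. We run both buffers and follow a low-salt-only positive, or two negatives, with a solution test.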